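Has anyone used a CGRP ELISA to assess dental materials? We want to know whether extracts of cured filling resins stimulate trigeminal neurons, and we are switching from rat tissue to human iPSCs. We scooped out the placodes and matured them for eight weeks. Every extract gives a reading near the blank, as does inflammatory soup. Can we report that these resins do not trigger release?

You cannot yet, because your neurons may have no CGRP to release. Scooping out placodes leaves behind neighboring flat cells that seem to preserve peptidergic fate.

Rebuild the assay with both populations. Around day 15, detach and dissociate everything with Accutase, then plate 200,000 cells/cm² on Matrigel in medium with 2 µM forskolin. Wait until at least day 55. Keep forskolin identical in extracts and controls, since it stimulates secretion itself. This use is unvalidated, so interpret a negative extract only when soup clearly raises CGRP above vehicle on the same plate.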